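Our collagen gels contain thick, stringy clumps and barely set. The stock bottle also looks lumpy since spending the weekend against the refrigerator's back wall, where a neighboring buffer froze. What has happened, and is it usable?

Your collagen has almost certainly frozen, and I would replace the bottle. Freezing concentrates the protein and acid between ice crystals, which can leave aggregates that don't redissolve. These become the stringy clumps, while too little soluble collagen remains to form a proper network.

If a replacement will take a while, try a rescue for practice work:

- Rock the stock gently at 4 °C for a day or two. Avoid heating, vortexing or sonicating it, which can add to the damage.
- Spin out the remaining lumps at about 10,000 g for 20 to 30 minutes in the cold.
- Measure the supernatant's concentration by dry weight or against collagen standards, because the label no longer applies.
- Neutralize a small sample on ice, confirm pH 7.2 to 7.6, and incubate at 37 °C. It should form an evenly cloudy gel within 30 to 60 minutes that stays put when tilted.

Run some borrowed, unfrozen collagen alongside with the same reagents. If only yours fails, discard it. If both fail, make fresh NaOH and 10x buffer as well. Even rescued stock that sets may give different fibers and stiffness, so keep it out of comparisons with earlier experiments.

Store the new bottle at 2 to 8 °C on a middle shelf, away from the back wall, with a min/max thermometer beside it.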